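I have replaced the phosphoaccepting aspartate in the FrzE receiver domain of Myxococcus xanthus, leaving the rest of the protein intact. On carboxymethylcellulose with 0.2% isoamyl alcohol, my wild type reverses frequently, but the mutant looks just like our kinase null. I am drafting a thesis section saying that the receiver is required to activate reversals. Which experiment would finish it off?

Lower the dose before writing that. This receiver is a brake, and losing it under strong stimulation can halt reversals, probably by over-signaling. Compare all three strains at 0, 0.03, 0.06, 0.075, 0.1, 0.15 and 0.2%. Expect the mutant to exceed wild type at low doses and drop below it somewhere near half the plateau dose, although your crossover may differ.

Then delete the amplifier gene frzZ in the mutant and retest at 0.2%, beside a frzZ single mutant. Recovery to that strain's moderate rate supports excess signal. A missing activator predicts no recovery.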